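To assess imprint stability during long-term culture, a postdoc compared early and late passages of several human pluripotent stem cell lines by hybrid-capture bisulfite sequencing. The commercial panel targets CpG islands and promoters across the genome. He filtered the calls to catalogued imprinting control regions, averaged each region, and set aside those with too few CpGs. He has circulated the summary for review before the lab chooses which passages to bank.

Go back to the unfiltered calls and display each locus with its internal gaps and 1–2 kb of neighbouring sequence, starting with those set aside. Capture probes were placed without regard to this catalogue, whose entries may break up or cut short the real region. The filter may thus have removed a locus's best-covered CpGs, letting a damaged imprint go unnoticed.

Look for stretches near 50% at early passage that fall steeply in the affected late cultures. Combine entries separated by such a stretch. Where one adjoins an entry and recurs across replicates, shift the boundary to its final CpG. Go no further than the pattern and the reads allow, because widening everything equally mixes in unrelated DNA.

Recompute mean percent methylation from the same adequately covered CpGs in all cultures, and present values and CpG numbers under both definitions. Because these cultures also guided the boundaries, confirm any change that affects banking with allele-specific data. A locus that was never captured, or had already lost its imprint at early passage, cannot be rescued this way.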